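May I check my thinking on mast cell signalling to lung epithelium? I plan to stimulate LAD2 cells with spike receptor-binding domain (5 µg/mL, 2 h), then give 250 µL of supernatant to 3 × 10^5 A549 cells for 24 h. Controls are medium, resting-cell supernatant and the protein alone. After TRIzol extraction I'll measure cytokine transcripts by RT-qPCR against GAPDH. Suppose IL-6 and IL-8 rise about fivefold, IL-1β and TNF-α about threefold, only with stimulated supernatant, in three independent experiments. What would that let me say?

Let's start with what we actually transfer. At 5 µg/mL, the receptor-binding domain is roughly 170 nM, so up to 1.25 µg travels with the supernatant. Could that explain the response? Our protein-alone control, at the matching final concentration, says it is insufficient, and resting supernatant accounts for the mast cell medium and basal secretion. The timing also fits, since granule contents and lipid mediators emerge within minutes, and some new cytokine can follow within two hours.

Next we can ask whether the medium runs out. At a rough glucose consumption of 0.1–0.2 pmol per cell per hour, our A549 cells use about 0.7–1.4 µmol in a day. Even with no additional medium, 250 µL supplies roughly 1.4–6 µmol, depending on formulation. That could be tight in low-glucose medium, but all groups share the limitation, and two hours of mast cell stimulation should barely alter the starting supply. For GAPDH to produce the whole effect, it would have to fall three- to fivefold specifically in the stimulated group, about 1.6–2.3 cycles. That is unlikely and would be visible at equal RNA input.

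Could this be an A549 peculiarity? These are carcinoma cells, so the magnitudes may differ in primary epithelium. However, cytokine induction by mast cell mediators uses pathways that normal epithelium also has, and we are comparing the same line across all treatments. The model limits how far we generalise, but it does not explain away the difference.

So, with the supernatant cleared of cells as usual, we can say that LAD2 cells exposed to this protein preparation release soluble factors that raise IL-6, IL-8, IL-1β and TNF-α transcripts in A549 cells at 24 h. That supports your proposed mast cell to epithelium signalling in this model. Identifying the mediator, showing cytokine secretion and extending the result to infected lung would be separate experiments.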